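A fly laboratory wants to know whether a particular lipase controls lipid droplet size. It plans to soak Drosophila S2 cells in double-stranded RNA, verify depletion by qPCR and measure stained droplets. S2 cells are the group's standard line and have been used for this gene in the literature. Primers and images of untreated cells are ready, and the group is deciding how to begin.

Start with how depletion is measured. PCR roughly doubles its product each cycle, so abundance relative to a reference is approximately r = 2^−(Ct target − Ct reference). A knockdown is reported as r(treated) / r(control). Shrinking both terms a thousandfold leaves that ratio unchanged. A published ratio therefore cannot show that there was meaningful transcript to remove.

Sequencing retains the missing scale, because reads accumulate roughly in proportion to abundance, transcript length and depth. Dividing out depth gives parts per million = 1,000,000 × lipase value / protein-coding total. Counts and TPM treat length differently, so compare orders of magnitude. Shallow sampling also produces zeros, so require good detection of a modest gene such as Tbp.

Next, avoid selection for a desired result by using untreated S2 samples from several unrelated studies. Consistent values below roughly one suggest an unexpressed gene, making any droplet change probably off-target. In that case, seek an expressing line.

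That cutoff is only a guide, and stocks differ. The starting condition is therefore clear expression in the laboratory's own cells, judged by raw Ct values with positive and negative controls and by validated protein detection.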